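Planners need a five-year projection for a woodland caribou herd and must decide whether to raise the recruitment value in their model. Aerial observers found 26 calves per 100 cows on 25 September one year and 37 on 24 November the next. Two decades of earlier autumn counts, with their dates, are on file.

Calves seen equal calves alive times their detection probability, and likewise for cows. Therefore, observed ratio = true ratio × relative detectability of calves.

Deaths lower the first factor, but the second may rise faster, possibly because mothers join visible groups late. November's figure is therefore not necessarily conservative.

Approximate the net change linearly by fitting the archive: ratio = intercept + b × day + c × year. On a common date, the gain becomes 11 − 60b.

Run projections across b's confidence interval, including sampling error. If the gain could be zero, higher recruitment is not established.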